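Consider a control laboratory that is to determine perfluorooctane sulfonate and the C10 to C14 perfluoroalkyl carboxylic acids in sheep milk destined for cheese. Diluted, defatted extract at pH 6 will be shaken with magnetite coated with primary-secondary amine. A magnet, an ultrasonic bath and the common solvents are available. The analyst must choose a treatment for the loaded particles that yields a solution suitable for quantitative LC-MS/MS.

The telling detail is the sorbent, which releases long-chain PFAS without base despite its amine coating. Sonication in acetonitrile or methanol frees them, so the customary discarded wash, if sonicated, loses analyte. Plain acetone is the preferred eluent, using 2 mL and 30 seconds of sonication.

Release has not been shown to be complete. Any altered sequence requires keeping every fraction until a spiked control locates the compounds, with labelled standards added only after collection so that losses remain visible. The analyst should measure the acetone and test any organic wash before disposal.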